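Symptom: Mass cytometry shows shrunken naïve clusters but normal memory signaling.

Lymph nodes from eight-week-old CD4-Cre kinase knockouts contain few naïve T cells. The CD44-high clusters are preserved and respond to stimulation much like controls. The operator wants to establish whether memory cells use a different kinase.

Likely cause: Those clusters may still have the kinase. Rare undeleted cells can refill a depleted compartment and become CD44-high, even in young animals. Surface marker clustering cannot establish their genotype.

Action: Because mass cytometry destroys cells, flow-sort a parallel aliquot into naïve and CD44-high fractions of both CD4 and CD8 cells. Test each by genomic PCR for floxed and deleted alleles.

Interpretation: Predominantly floxed fractions mean that mutants failed to persist or compete, and reveal nothing about mutant memory. Pursue an alternative kinase only in fractions with confirmed deletion.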